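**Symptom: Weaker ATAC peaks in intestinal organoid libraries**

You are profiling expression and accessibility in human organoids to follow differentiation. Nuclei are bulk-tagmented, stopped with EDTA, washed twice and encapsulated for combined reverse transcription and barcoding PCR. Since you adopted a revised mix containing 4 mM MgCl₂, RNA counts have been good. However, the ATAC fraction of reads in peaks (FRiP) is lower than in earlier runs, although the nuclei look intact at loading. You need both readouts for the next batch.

Most people first add another wash or return to 2 mM MgCl₂. Washing may still leave Tn5 and free adapters behind, and reducing magnesium surrenders the RNA gain. The probable fault lies inside the droplet, where magnesium revives Tn5 as lysis releases DNA and adapters prime off-target amplification. Suppress those reactions there. Steps 2 and 3 matter most, and all concentrations are final in the droplet.

1. Hold MgCl₂ at 4 mM. A suitable base contains 25 mM Tris pH 8.3, 30 mM NaCl, 0.2% IGEPAL CA-630, 8 mM DTT, 1.75% PEG8000, 1 M betaine, 0.5 mM dNTPs, 3.5 mM extra dCTP and 1 µM template-switching oligonucleotide, with enzymes, primers and RNase inhibitor. Retitrate magnesium if you alter the nucleotides, which bind it.
2. Mix in 1 µM double-stranded decoy DNA to capture Tn5. Your primers must be unable to amplify it.
3. Mix in 0.5 µM blocking oligonucleotide that pairs with the Tn5 adapter and has a non-extendable 3′ end.
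4. Encapsulate, then reverse-transcribe at 42°C for 90 minutes. Longer incubations can also trade FRiP for RNA. Complete gap filling before the first denaturation, then run the PCR.
5. Validate with five aliquots of one preparation: 2 mM MgCl₂, unsupplemented 4 mM, and 4 mM plus decoy, blocker or both. At equal read depth, aim for roughly the FRiP of 2 mM and the UMIs per nucleus of 4 mM.
6. Confirm that the blocker does not impair barcoding, and adjust the additives for different primers or Tn5 loads.
7. Count and discard cross-modality reads using the constant sequence after the barcode. About half a percent is attainable, with fewer than 0.1% of ATAC fragments crossing splice junctions. Passing these checks does not rule out genomic background, so still measure FRiP.

The mechanism is mostly inferred, and the benefit in organoids needs confirming through step 5. One additive may work about as well as two, and neither may be needed if Tn5 and adapters are completely removed beforehand.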